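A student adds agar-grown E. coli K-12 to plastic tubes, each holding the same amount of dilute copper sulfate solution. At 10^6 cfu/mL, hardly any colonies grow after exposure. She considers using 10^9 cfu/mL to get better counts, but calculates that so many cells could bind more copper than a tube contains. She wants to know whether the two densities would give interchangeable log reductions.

**When does a binding calculation mislead?**

It can mislead in wet films on metallic copper, where log reduction can stay roughly constant as density rises, possibly because the metal replenishes ions. Laboratories' results are mixed, so that needs checking locally.

**Does that apply here?**

No. Her tubes hold a fixed dose of salt, and nothing replaces bound copper. She is right to expect weaker killing in dense suspensions.

**What should she do?**

She should keep her original density, plate more of each neutralized sample, and calculate log10(control count / treated count) as usual.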